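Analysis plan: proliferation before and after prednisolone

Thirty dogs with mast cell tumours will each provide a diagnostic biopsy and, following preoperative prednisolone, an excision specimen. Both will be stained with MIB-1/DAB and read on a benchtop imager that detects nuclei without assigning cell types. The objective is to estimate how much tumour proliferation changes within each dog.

Granulocytes in these tumours often stain weakly and nonspecifically with DAB. A count of all brown nuclei, whether expressed as a percentage or per area, could therefore fall simply because the infiltrate recedes.

The primary outcome will be the paired change in strongly positive nuclei per mm² of tumour. Outlines will omit ulceration, adnexa, large vessels and lymphoid aggregates. Nuclei will be graded on mean central DAB, with strong initially meaning log10(255/value) above about 0.56. Before analysis, we will adjust this boundary on inflamed specimens to leave granulocytes out while preserving distinctly labelled tumour nuclei.

Percent positive and all intensity counts will be secondary outcomes, because pale cycling cells are missed. Overlays and manual counts will serve as checks. Specimens with more than one inflammatory cell per ten tumour cells will be flagged as unreliable, and their pairs omitted in a sensitivity analysis.

Should granulocytes prove unstained, we will expect dilution and less benefit. Tumour specificity will remain unconfirmed without KIT/Ki-67 double labelling.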